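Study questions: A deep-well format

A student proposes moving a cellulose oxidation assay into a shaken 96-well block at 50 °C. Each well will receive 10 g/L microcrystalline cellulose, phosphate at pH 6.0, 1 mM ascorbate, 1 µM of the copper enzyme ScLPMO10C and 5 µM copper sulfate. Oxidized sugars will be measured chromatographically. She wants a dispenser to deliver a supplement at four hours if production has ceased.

Question 1. Can she simply fill the dispenser with ascorbate?

That would be a poor bet. In sealed tubes at 50 °C with excess copper removed, stalled ScLPMO10C reactions resume with new enzyme, stay stalled with more ascorbate, and make less with both than with enzyme alone. Should that carry over, ascorbate would waste her run. Her wells contain free copper, however, which speeds ascorbate oxidation and could change what runs short.

Question 2. How should she choose?

She confirms that product is flat between two and four hours, then pools and redistributes the suspension. Replicate wells get buffer, 1 µM enzyme, 1 mM ascorbate or both, in equal volumes. About 20 hours later, she filters, measures and subtracts the buffer value. If nothing gains, she checks cellulose, oxygen, pH, temperature and enzyme stock.

Question 3. Does anyone actually know why the enzyme gives out?

The cause is unsettled, although it probably damages itself oxidatively. Her choice does not depend on that. She should dispense the better single supplement, unless the combination beats it, in which case she dispenses both.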